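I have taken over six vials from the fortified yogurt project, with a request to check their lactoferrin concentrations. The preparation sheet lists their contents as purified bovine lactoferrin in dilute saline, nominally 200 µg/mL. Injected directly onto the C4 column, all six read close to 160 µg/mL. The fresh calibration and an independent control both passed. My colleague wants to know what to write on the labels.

The natural first move is to inspect the peak integration and then accept the measured concentration, and here that is right.

A low figure from yogurt itself would make me pause. Lactoferrin can stay associated with food during extraction, and calcium can hamper its capture during heparin cleanup. An external curve would hide both losses. Because laboratories have mixed success with plain pH 8 phosphate, particularly in hydrolysed formula, I would check a spike in any actual food. Poor recovery would send me to pH 6.0 phosphate with urea, NaCl, EDTA and Tween 20, which I would also verify because its support is thin.

These vials, however, hold purified protein in saline, and the liquid went straight into the instrument. There was no pellet to discard and no heparin step to fail. A different extraction buffer has nothing to fix.

The readings sit within my 10–250 µg/mL standards, and the control passed. Once I have looked over the baselines, I'll label each vial with its measured value of about 160 µg/mL.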